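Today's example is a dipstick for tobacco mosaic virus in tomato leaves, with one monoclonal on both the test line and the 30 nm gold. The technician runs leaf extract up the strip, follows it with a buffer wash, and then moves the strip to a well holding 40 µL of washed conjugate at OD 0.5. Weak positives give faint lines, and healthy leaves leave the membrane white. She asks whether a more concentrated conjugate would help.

It probably would, and she should try it. With one antibody in both roles, we do have to ask when the detector meets the antigen. If they travel together, detector can apparently cover the epitopes needed for capture, so more gold or heavier coating may weaken the line. Results on that vary between labs, which is why such strips need loading and OD checked together, in both directions.

Now look at her order of operations. The extract goes first, then the wash, and only then the gold. The virus is already held at the line when detector arrives, so detector cannot coat it upstream and make it miss capture. Additional conjugate should label more of the bound virus until the signal levels off or background rises. An ordinary upward titration is appropriate.

First, she checks the conjugate's spectrum to confirm that it has not aggregated. For this gold, A540/A620 should be near its unaggregated value, about 3.

Second, she keeps the present antibody loading and prepares OD 0.5, 1, 2, 4, 6 and 8. The volume stays at 40 µL, and the extract volume, wash and reading time stay fixed as well.

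Third, she runs a weak positive leaf extract and a healthy extract at every level, at least in duplicate, recording both line intensity and membrane background.

Fourth, she chooses the concentration with the strongest line and clean blanks. If several perform equally, the lowest saves reagent. If the line is still improving at the top and blanks remain clean, she extends the series.

Should the signal level off while still faint, she can try more capture antibody or another running buffer. Finally, she runs replicated serial dilutions under the old and new conditions to see whether the darker line also gives her a lower detection limit.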